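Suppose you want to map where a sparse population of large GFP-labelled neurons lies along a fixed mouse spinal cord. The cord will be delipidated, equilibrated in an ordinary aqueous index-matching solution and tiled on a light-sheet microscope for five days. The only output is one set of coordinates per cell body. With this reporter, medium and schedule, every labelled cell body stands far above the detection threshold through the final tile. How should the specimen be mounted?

The choice of medium depends on whether lost brightness could alter the answer. In aqueous-cleared or expanded mouse spinal cord, GFP fades during days of imaging in plain media, leaving late tiles dimmer than early ones. This matters when intensities are compared between regions, or when faint structures could slip below detection. Such work calls for 1% (w/w) EDTP (Quadrol), which reduces the fading. It goes into the matching solution and mounting gel for cleared cord, or the expansion and imaging water for expanded cord.

Here, however, the measurement is position alone, and even the last cells imaged are easily detected. A cell body that has dimmed but remains well above threshold is still found at the same coordinates. No neuron drops out and no intensity enters the analysis, so the order of acquisition cannot change the map.

The ordinary preparation is therefore right. Equilibrate the cord in the usual matching solution, embed it in agarose made with that solution, and run the five-day scan as planned.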